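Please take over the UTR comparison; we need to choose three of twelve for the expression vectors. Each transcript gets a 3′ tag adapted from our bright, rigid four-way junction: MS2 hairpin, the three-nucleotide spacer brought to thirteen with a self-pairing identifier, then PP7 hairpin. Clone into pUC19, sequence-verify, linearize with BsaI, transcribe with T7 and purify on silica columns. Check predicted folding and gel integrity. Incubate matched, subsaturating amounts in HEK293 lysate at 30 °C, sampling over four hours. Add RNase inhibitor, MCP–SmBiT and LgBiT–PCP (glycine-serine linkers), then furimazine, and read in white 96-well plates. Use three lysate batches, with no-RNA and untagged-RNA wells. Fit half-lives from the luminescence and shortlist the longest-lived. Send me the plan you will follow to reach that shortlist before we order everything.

Light in this assay requires two bound proteins to bring their luciferase fragments together, so the altered spacer matters. Ten extra nucleotides can form roughly three to five base pairs. If these stack into the junction, they add about 1 nm and 100 to 160 degrees of twist; if they form a separate arm, they may rearrange its stacking. Either could turn the MS2 and PP7 sites away from each other. Glycine-serine linkers typically span a few nanometers and could absorb the added length, but may not reach around a rigid scaffold. The parent's brightness therefore need not carry over, and neither predicted folding nor an intact gel band tests this geometry.

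Modest brightness differences among identifiers would cancel from fitted half-lives. A large loss would not be harmless, however. Following three half-lives requires an eightfold decline to remain measurable, so a tag starting at only three times background would approach the floor early. Untagged wells would expose this only after all twelve constructs had been purchased.

The relative decay rates of tag and transcript also matter. A compact junction may survive after the UTR has been cut and continue producing light. If the transcript lasts roughly thirty minutes and the released tag several hours, all candidates will look similarly stable. Conversely, rapid attack at the exposed 3′ end could make them look similarly unstable.

Detector saturation is unlikely with subsaturating RNA. The coat proteins cannot protect transcripts during incubation because they are added afterward, and furimazine is likewise added too late for four-hour depletion to matter.

The plan is to hold the full order for two precautions. First, compare the thirteen-nucleotide tag with the original on one transcript in lysate; if it is much dimmer, restore the three-nucleotide spacer and move the identifier outside the junction. Second, check on two contrasting UTRs that luminescence falls alongside full-length RNA on a northern blot. Both risks are credible, though neither is certain. Once both checks pass, the twelve will be screened as described and the three longest-lived shortlisted.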